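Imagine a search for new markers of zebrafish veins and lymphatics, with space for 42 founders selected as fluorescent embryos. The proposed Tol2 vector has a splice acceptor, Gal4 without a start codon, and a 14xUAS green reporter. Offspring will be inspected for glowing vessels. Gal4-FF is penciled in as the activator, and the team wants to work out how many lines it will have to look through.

Lacking a start codon, Gal4 is made only as a fusion, at levels set by the trapped gene. That fusion must light the reporter before anyone keeps the fish. Thus, expected lines equal founders multiplied by visible traps per founder. Gal4-VP16 gives about 42 × 1/7 = 6, while Gal4-FF gives at best two and possibly none, before any selection for vessels. My bet is that Gal4-FF just doesn't push the reporter hard enough. Since brilliant Gal4-VP16 lines can have outwardly normal larvae, build with Gal4-VP16 and plan on roughly six lines.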